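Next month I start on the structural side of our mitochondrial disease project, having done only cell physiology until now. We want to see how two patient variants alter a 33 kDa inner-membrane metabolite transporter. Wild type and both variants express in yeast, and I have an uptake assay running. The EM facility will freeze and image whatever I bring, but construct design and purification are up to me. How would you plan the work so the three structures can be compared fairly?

I'd solve wild type first, then use the same construct, binder and conformational state for both variants. At 33 kDa, the transporter will almost certainly need a rigid binder for particle alignment.

Assuming this is an SLC25 carrier, borrow the published nanobody against uncoupling protein 1's loop between helices 4 and 5. If your equivalent loop is similar in length, poorly conserved and away from both mutations, swap in that segment (about 20 residues) and nearby supporting residues, keeping helical register without linkers. Adapt the nanobody's framework for NabFab, add the elbow nanobody and confirm that all four coelute.

The graft may not suit every carrier, so check expression, uptake and helix detail in pilot images, and don't interpret that loop as native. Otherwise, allow several months for nanobody selection, adding a compatible Legobody or NabFab. A BRIL fusion is another fallback, but can flex and risks disturbing folding and import.

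Use a cleavable N-terminal His tag and confirm normal uptake. Isolate mitochondria from 5 to 10 litres of yeast, solubilize in 1% LMNG, and purify by affinity and size exclusion, reducing the detergent and keeping cardiolipin present. Aim for about 3 mg/mL.

Compare all three early by thermal shift and uptake normalized to protein amount. A variant that is unstable or mistargeted may already have its explanation.

The binder should contact neither mutation site and bind all three similarly. Use the same saturating inhibitor if one exists. Both can hide a defect by forcing one state, so seek a second binder for another conformation if needed and interpret the structures alongside transport kinetics.

Purify wild type alongside each variant, process the datasets identically but independently, and compare maps at matched resolution, ideally 3.5 Å or better. Two independent wild-type preparations will show how much difference arises without any mutation.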